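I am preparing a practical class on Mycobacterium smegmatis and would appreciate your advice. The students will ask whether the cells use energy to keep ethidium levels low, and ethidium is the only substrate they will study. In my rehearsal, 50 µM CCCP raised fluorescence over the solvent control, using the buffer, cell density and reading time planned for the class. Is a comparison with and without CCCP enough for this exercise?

A response to CCCP applies to the compound and conditions in which it was measured. Trouble arises when an ethidium response is used to vouch for a different drug's assay, and a flat drug signal is then taken to exclude proton-driven pumps. Your substrate is ethidium itself, and it responds under the class conditions, so the ordinary comparison is appropriate.

Have the students divide one washed suspension among wells containing the same ethidium concentration. They should add 50 µM CCCP to half and an equal volume of solvent to the rest. Include cell-free wells for both treatments to measure background. Keep the density, buffer and timing from your rehearsal, and use independently grown cultures as biological replicates.

After subtracting the matching blanks, they can plot fluorescence against time and divide the CCCP value by the solvent value at a common endpoint. A ratio consistently above one supports the usual reading that energy-dependent efflux limits ethidium accumulation. Their reports should stop short of naming a pump, because CCCP affects the energy supply of the whole cell.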